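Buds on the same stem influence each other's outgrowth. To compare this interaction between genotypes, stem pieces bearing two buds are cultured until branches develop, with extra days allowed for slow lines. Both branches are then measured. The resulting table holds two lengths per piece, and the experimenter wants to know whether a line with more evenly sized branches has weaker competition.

Even branches indicate weak competition only if they grew together. In some genotypes the dominant branch often stops and the suppressed bud catches up. The relative growth index (longer length divided by combined length) then slides from nearly 1 toward 0.5, concealing the earlier inhibition. Extra culture days give this more opportunity.

Measure daily and plot top against bottom length for each piece. A diagonal track suggests weak competition, whereas one that hugs an axis before turning suggests suppression and release. Compare how often each occurs per genotype. With only final lengths, repeat as a time course.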